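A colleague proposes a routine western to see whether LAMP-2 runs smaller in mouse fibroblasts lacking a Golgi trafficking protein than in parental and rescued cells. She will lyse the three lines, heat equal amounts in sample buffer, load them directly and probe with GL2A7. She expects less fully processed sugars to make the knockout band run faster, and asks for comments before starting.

Go ahead with GL2A7 as planned. The occasion for caution with this clone is PNGase F treatment, after which its LAMP-2 signal is lost from mouse fibroblast blots. That result differs from lab to lab, and anyone using the enzyme should check it with a mock reaction and a LAMP-1 control. Her lysates go straight from sample buffer to gel, so the concern does not arise.

Nor is the expected processing defect a reason to change antibodies. GL2A7 detects LAMP-2 in undigested lysates even when its glycans are incompletely processed.

She should run the three lines in neighboring lanes beside a ladder, expecting a broad parental band at about 100-110 kDa. An unsaturated exposure will let her compare the center and spread of each band. Faster migration in the knockout that returns to normal on rescue would tie the size change to the missing trafficking protein, and would be consistent with altered glycan processing.

The plan needs no replacement antibody or preliminary digest, and I recommend running it as written.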